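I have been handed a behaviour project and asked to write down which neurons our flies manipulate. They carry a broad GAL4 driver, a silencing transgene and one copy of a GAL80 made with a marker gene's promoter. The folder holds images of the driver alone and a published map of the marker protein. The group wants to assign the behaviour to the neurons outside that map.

I can't just subtract the map. GAL80 works by binding GAL4, so a strongly driven neuron may stay on even though it contains the marker protein. I could be silencing more cells than we think. I need GFP images of this exact pairing and dosage beside siblings without GAL80, with a co-stain to identify cells, and I should follow fibres as well as count cell bodies. Whatever stays green remains a candidate for the behaviour. If marker-positive cells persist, I'll try two GAL80 copies and image again.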